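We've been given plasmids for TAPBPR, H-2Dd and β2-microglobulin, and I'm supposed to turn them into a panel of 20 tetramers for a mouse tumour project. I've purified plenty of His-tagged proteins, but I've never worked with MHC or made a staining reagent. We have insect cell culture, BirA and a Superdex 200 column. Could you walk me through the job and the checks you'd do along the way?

Make one batch of placeholder-loaded H-2Dd, then exchange in your 20 peptides using TAPBPR. Allow about six weeks, and first check that the heavy chain is soluble and AviTagged.

- Purify secreted TAPBPR from insect cells by nickel and Superdex 200.
- Refold heavy chain and β2m from E. coli inclusion bodies in arginine and glutathione buffer with a published weak placeholder peptide.
- Biotinylate, gel-filter and confirm over 90% streptavidin gel shift.
- Exchange overnight at 4 °C with tenfold excess peptide, piloting TAPBPR ratios and checking loading by thermal shift. Even strong binders can displace TAPBPR slowly from H-2Dd, and leftover chaperone weakens staining.
- Add streptavidin-PE gradually to one per four monomers, block with biotin, then wash each tetramer separately on 100 kDa filters without drying them.
- Washing removes only released TAPBPR, so confirm by SDS-PAGE that its 45 to 50 kDa band is gone. Otherwise, load longer and check that the peptide binds.
- Titrate on known positive and negative cells, including an irrelevant-peptide tetramer.

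Trial one known epitope first, and refold stubborn peptides directly. Freeze monomers, but never PE tetramers.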